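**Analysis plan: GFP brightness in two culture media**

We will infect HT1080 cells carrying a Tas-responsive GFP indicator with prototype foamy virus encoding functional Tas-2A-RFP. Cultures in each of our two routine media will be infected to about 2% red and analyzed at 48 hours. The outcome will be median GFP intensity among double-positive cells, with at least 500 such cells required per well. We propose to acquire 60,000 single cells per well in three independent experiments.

The share of marked cells that activates a Tas indicator depends on how the marker is expressed. An RSV-driven marker gives only about 10% overlap in these cells at two days. Our RFP is translated with Tas, so most red cells will be green and ordinary sizing applies.

Each acquisition should contain 60,000 × 0.02 = 1,200 red cells, and even half of those would exceed our minimum. We will acquire 60,000 cells as proposed and compare median GFP intensities between media, paired by experiment.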